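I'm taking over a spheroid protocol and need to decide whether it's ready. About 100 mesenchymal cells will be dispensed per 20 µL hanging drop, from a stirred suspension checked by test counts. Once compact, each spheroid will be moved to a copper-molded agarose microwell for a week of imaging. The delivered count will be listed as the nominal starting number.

The obvious worry is cells sedimenting in the reservoir, but stirring and test counts deal with that.

I also see an input being used to describe an assembled product, which fails if a rough surface intercepts the parts before they meet. Molded agarose can do just this: walls damaged on release catch single cells as they sink, and the spheroid starts short.

But where do these cells meet? They gather at the bottom of a hanging drop, against a smooth boundary between liquid and air. There is no demolded wall on that route. By the time they encounter agarose, they are already one compact body. Wall trapping can't reduce the founding number, so I'll run the protocol as it stands.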